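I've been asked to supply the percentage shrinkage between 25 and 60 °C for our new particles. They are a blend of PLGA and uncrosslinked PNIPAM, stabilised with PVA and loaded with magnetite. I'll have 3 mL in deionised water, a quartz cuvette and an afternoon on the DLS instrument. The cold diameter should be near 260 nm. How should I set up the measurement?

The request names two temperatures as though each had its own diameter, yet nothing ties these chains into a fixed structure. When a material can rearrange during a transition, it may get stuck in whatever form it had time to reach. The journey then helps to determine the endpoint.

For me, the relevant stretch is about 32–35 °C, where these particles appear to break into smaller ones. Faster passage is known to give smaller products, possibly because more globules nucleate. If I crept upwards with long holds, I could report under 10% shrinkage for a batch capable of halving its diameter. Sitting at 60 °C is unlikely to help, since the hot size persists in water.

So the hot diameter depends on heating rate, and I need a direct jump. I'll take five readings at 25 °C, heat straight to 60 °C at 10 °C/min or faster, wait about 30 seconds and take five more. I'll repeat this for three to five cycles, checking each time that the cold distribution returns. The transition temperature can come from a separate run in 1 °C steps. My reported figure will be 100 × (1 − hot diameter/cold diameter), accompanied by the rate the sample really achieved, the distribution weighting, the medium and the time since heating.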